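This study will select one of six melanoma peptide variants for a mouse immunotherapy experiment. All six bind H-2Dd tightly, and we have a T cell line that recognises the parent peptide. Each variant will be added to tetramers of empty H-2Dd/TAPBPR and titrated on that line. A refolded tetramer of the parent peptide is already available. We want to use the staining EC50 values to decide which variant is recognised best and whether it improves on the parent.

Every peptide will be loaded overnight at 4 °C, in tenfold molar excess over MHC monomer, and no EC50 will enter the ranking until that preparation is shown to have lost TAPBPR. Tight binding does not make loading fast on chaperoned H-2Dd. A one-hour reaction leaves TAPBPR that survives extensive washing and can inflate the EC50 about 2.5-fold. We could then reject the best candidate merely because it loaded slowly.

The remaining work will proceed in this order.

1. Spare streptavidin sites will be blocked with a tenfold molar excess of biotin for an hour at room temperature.
2. Each preparation will receive about 1,000 volumes of PBS on its own 100 kDa filter. This removes only the chaperone that has already dissociated.
3. Retained protein will be examined by SDS-PAGE next to a no-peptide control. Acceptance requires heavy chain, β2-microglobulin and streptavidin, with no TAPBPR at 45–50 kDa. Bands from the fluorescent protein are also expected.
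4. Failed preparations will have their peptide binding rechecked, followed by longer loading, another wash and another gel. Accepted ones will be held at 4 °C and used within three weeks.
5. Complete dilution series will be fitted for each variant, with refolded parent and irrelevant-peptide tetramers as controls. One saturating dose could mask a poorly loaded reagent.
6. Variants will be ranked by the parent's EC50 divided by their own, using a parent tetramer loaded overnight in parallel. Ratios above one will indicate improved tetramer binding.

The refolded parent will serve only as a performance control, because even fully exchanged H-2Dd can have an EC50 two to three times higher. We will not rescue incompletely loaded samples with a correction factor. Evidence for the penalty's size is narrow, and it may differ between variants. The highest-ranking variant that passes the gel check will advance to mice.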